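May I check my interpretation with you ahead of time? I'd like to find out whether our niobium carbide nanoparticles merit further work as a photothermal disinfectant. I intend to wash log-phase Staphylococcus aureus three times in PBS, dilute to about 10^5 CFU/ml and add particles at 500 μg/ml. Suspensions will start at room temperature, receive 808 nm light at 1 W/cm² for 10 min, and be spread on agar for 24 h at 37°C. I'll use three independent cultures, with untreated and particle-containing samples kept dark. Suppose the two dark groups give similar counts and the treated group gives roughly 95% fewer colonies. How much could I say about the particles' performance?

Your colony counts will measure how many cells or clumps can still grow, so the question is what else could lower them twentyfold in the illuminated sample.

The obvious candidate is the laser, since you have no light-only group. However, S. aureus absorbs very little at 808 nm, and water absorbs only about 2% per centimetre. Your 600 J/cm² would therefore warm a centimetre of buffer by roughly 3°C, even with no heat loss. Killing within ten minutes needs temperatures around 50°C or higher, far above that. Direct light damage is also unlikely to approach 95% without a photosensitizer. A light-only sample is worth including for publication, but I would expect it to match your dark controls.

Clumping could also lower counts, because several live cells stuck to aggregated particles form one colony. Your dark particle group already tests for this, along with chemical toxicity and carryover onto the agar. Illumination would have to cause about twentyfold extra clumping in a dilute suspension, which is unlikely if you resuspend well. By contrast, dark niobium carbide at 500 μg/ml should absorb much of the beam and can readily heat a small volume by tens of degrees.

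You could therefore say that the particles produce light-dependent inactivation of about 95%, or 1.3 logs, under these conditions, with no evident dark toxicity. Heating is the likeliest mechanism, and a temperature trace with a matched water-bath treatment would show whether it accounts for the whole effect. That merits further work, although it leaves about 5,000 CFU/ml and falls short of the 3 to 5 logs usually expected for bactericidal or disinfectant claims. I would next vary exposure time and concentration, since thermal killing rises steeply with a few extra degrees.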